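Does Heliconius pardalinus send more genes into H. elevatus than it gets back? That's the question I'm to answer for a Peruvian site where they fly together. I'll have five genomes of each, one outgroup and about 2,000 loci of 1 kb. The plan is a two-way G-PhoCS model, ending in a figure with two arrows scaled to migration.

Those arrows can't come from one posterior. For these species, when effective migrants per generation climb above roughly 1, another run on the same loci gives different amounts and can swap the main donor.

So I'll budget for three seeds. From each run I'll compute Nm into elevatus as M(pardalinus to elevatus) × θ(elevatus) / 4, using the mutation-scaled rate and population size, then the equivalent into pardalinus. That gives me three pairs of numbers to compare.

If they're low and consistent, I'll draw the arrows with credible intervals. If they're high and consistent, I still owe simulations that mimic my data and settings. Imposed one-way flow has to come back correctly, and equal flow mustn't come back lopsided.

High but conflicting values would still tell me that exchange is extensive, which I can back up with FST and f4 tests. I could quote the top estimate, provided I call it a maximum. In that case, or if the simulations fail, the figure gets one plain connector captioned "Nm > 1; direction and precise amount unresolved."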